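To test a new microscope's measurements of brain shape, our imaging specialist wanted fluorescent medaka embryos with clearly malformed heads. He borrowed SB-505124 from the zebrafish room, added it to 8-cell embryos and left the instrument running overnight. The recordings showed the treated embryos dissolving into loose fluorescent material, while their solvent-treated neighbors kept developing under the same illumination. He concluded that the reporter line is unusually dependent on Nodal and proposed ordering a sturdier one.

Recordings like these can arise when zebrafish timing is applied to medaka, which have been reported to disintegrate if SB-505124 is added before the blastula stage. The cause is unknown, so the collapse does not establish unusual Nodal dependence. He should retry his line, withholding the compound until blastulae are visible, around 6–8 hours at 28 °C, and then maintaining 7.5 µM. That should yield whole specimens with severely malformed brains, missing somites and frequently cyclopia. Evidence across lines is lacking, so he should check survival and defects separately against controls.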